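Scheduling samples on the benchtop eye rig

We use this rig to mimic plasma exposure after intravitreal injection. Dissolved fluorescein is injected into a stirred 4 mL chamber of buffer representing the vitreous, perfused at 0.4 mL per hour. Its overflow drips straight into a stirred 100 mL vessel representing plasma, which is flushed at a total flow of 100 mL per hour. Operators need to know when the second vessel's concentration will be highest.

The overflow falls directly into the receiving vessel, so leaving one compartment means entering the next. In a living eye, drug can linger in an intermediate stage and peak in plasma many hours later. Reports of that delay are mixed, and animal work should check for it with early and late sampling. This rig has no such stage, so use the standard direct model.

1. Calculate each rate as flow divided by volume, because both chambers are well mixed. This gives k1 = 0.1 per hour for the eye chamber and ke = 1 per hour for the vessel.

2. Predict concentration as Dose·k1·[exp(−k1·t) − exp(−ke·t)]/[V·(ke − k1)], with V = 100 mL. Every parameter is known, so nothing needs fitting.

3. Center sampling on ln(ke/k1)/(ke − k1), about 2.6 hours. Readings at 0.5, 1, 2, 2.5, 3, 4, 8 and 24 hours cover the rise and decline.

4. Plot the readings against the prediction. If they differ, inspect the pumps and stirrers, since flow and mixing set the curve.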